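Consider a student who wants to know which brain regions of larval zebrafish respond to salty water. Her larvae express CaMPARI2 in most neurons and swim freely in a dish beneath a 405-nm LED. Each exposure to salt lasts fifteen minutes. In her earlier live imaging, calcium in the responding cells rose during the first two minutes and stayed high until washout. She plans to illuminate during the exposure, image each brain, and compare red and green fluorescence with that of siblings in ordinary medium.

Before scheduling the light, ask how long the activity lasts. Subsecond timing matters for a brief burst, such as an acoustic escape. Labeling then tends to be best with a short pulse starting about 500-750 ms after the stimulus, probably because calcium must build up and the indicator enters its convertible state slowly. Light delivered just as the movement ends gives weaker, more variable maps. Results on this lag differ between laboratories, so anyone mapping brief events should compare several onsets.

Here, however, calcium stays high for many minutes. The indicator has ample time to become convertible, and shifting the light by half a second would change nothing of importance. The student should follow her original plan.

1. Screen the larvae for green fluorescence, and confirm expression in the cells of interest. Even a pan-neuronal line can miss some cell types.
2. Measure irradiance at the dish. Use a few spare larvae to find a dose that gives clear red signal without saturating conversion or warming the water.
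3. Transfer experimental larvae to salty medium and controls to ordinary medium, handling both alike.
4. Wait until the response has reached its plateau, for example five minutes, and give both groups the same illumination. Larvae see this light, so the controls must experience it too.
5. Image both channels with fixed settings, and register each brain to an atlas.
6. Calculate the red/green ratio, R, in every region. For each fish, report log2(R / median control R), taking the control median from the same region. Zero means no enrichment, and one means a doubled ratio.
7. Check that the regions that responded during live imaging are consistently enriched across fish.

The resulting map describes the sustained response to salt, and it requires no millisecond trigger.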